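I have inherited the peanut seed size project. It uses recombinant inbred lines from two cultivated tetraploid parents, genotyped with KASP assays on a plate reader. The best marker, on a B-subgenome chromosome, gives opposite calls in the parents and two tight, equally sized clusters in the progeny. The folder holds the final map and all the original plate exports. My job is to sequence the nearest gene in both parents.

Before comparing alleles, I need to know that both parents have this B segment. If one has lost it, the assay could amplify the A homoeologue and still split the lines evenly. I will put the abandoned assays back in physical order and look for neighbours failing together in one parent and the same half of the progeny. Then I will Sanger sequence a product amplified from both subgenomes, spanning bases that distinguish them. Double peaks mean both copies are there. A-only peaks suggest B is missing, which I would confirm by read depth.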